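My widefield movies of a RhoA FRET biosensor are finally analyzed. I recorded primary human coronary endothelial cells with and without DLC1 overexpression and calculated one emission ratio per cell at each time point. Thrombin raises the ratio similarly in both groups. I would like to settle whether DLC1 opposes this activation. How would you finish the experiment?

Whole-cell averages can hide local inhibition, and endothelial DLC1 can block basal membrane Rho activation while sparing the total. Your FRET ratio probably dilutes that effect, though this lacks a direct test, so compare it with a basal measurement.

Switch to total internal reflection fluorescence imaging of dT-2xrGBD, a probe recruited by native Rho-GTP. Record through thrombin addition, subtract background and normalize each footprint to its resting mean. Include GFP-only and GAP-dead controls. If both climb by 2 minutes while wild-type DLC1 stays level, DLC1 opposes activation there.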